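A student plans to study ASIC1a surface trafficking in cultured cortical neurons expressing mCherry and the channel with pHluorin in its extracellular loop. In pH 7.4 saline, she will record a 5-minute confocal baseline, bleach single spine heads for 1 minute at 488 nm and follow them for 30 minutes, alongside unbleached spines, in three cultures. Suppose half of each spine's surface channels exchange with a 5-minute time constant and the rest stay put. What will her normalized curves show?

An extracellular pHluorin is bright at pH 7.4, so surface channels fluoresce, and recovery after bleaching reports their replacement by unbleached ones. The question is whether internal channels add enough light to distort that reading. Those in acidic endosomes and transport vesicles are mostly quenched. Those in the endoplasmic reticulum, which is near neutral, are not, and they can contribute considerably in the soma and dendritic shaft. However, she is measuring spine heads, which have a great deal of surface for their volume, and only a minority contain reticulum. An occasional spine may deviate, but the typical head's signal should be dominated by surface channels.

Bleaching darkens both surface populations. The stationary half stays dark, while the mobile half is replaced from the much larger pool in the dendrite. The unbleached spines allow her to correct for fading during imaging, and mCherry shows whether a spine moves or changes size.

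With the baseline set to 1 and the first post-bleach value set to 0, recovery should follow approximately F(t) = 0.5 × (1 − exp(−t/5)), with t in minutes. This gives about 0.32 at 5 minutes, 0.43 at 10 minutes and 0.48 at 15 minutes.

Her unbleached spines will stay near 1, while the bleached spines will recover with a half-time of about 3.5 minutes and level off near 0.5, reflecting the half of the surface channels that exchange.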